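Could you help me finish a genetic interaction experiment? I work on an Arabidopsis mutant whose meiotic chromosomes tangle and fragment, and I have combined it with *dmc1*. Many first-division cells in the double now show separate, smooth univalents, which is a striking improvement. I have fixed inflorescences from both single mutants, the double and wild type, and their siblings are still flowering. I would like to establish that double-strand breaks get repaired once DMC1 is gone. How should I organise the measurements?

Let anaphase II to early telophase II decide. A smooth univalent can contain broken chromatids, probably held in place by cohesion, and centromeric cohesion persists through metaphase II.

1. Find roughly 50 or more deciding cells per genotype across several plants. Keep metaphase II in a separate tally.
2. Record fragment numbers and bridges. Grade severity, since partial repair can leave every cell with some damage.
3. Score metaphase I and anaphase I separately. Uneven distribution of whole chromosomes is not breakage.
4. Divide fragmented cells by cells scored for each plant and stage. Compare the double with both singles, using plants as replicates. A rise between divisions beyond that in *dmc1* suggests hidden damage.
5. Count seeds per silique. Full rescue should approach the low yield of *dmc1*.

Claim restored repair only if late fragmentation stays near *dmc1* and you show that breaks form. If nearly all late cells are fragmented, report a milder phenotype with defective repair. The evidence for masking is limited, so measure the gap between divisions yourself.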